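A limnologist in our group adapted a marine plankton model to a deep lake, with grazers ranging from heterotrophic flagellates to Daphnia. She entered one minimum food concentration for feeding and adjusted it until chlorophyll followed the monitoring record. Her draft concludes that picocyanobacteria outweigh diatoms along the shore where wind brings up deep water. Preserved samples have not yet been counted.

That ranking may come from giving flagellates and Daphnia the same feeding minimum, which can overprotect the smallest algae however well chlorophyll fits. Before drawing conclusions, she should repeat the run with a minimum that increases with body volume V (µm³), starting at 0.012·V^0.27 mmol C/m³. Only pooled, preference-weighted food beyond each grazer's minimum should drive its ingestion. Picocyanobacteria then remain exposed at low abundance, while diatoms gain shelter. The formula rests on marine modeling and may not transfer to lakes, so she should judge both runs against biomass from those samples.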